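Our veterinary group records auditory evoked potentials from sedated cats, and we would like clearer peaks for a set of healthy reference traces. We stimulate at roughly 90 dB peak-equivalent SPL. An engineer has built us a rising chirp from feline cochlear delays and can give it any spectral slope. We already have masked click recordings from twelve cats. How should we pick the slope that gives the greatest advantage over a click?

Most people would slide the click-derived bands into register, add them, and boost the bass to exploit its long delays. That treats every band's amplitude as fixed. In people, loud chirps diminish basal contributions, apparently because low frequencies spreading into the base arrive out of step with its preferred frequencies. A pink slope increases this penalty and adds no percentage gain at the apex, so even wave V gains less than with white.

Start with white, but test both slopes, since the human evidence is slim and may not transfer to cats. Give each chirp a click of identical magnitude spectrum and energy. Record all four sounds unmasked and with spectrally matched highpass noise, stepping the cutoff in octaves across the feline range. Subtract neighboring recordings, align each click band with its chirp counterpart, and integrate absolute amplitude around the feline peaks. Find 100 × (chirp − click)/click and bootstrap over cats. Values below zero cannot come from synchronization alone. Choose the slope whose gains best outweigh its losses, confirming this in the unmasked traces.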